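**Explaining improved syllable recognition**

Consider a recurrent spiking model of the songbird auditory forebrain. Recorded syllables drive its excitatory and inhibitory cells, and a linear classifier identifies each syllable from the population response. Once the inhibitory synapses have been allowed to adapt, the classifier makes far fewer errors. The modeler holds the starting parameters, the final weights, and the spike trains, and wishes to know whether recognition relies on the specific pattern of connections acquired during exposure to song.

Adaptation changes both the amount of inhibition and its placement. The amount alone can deliver nearly the whole improvement by keeping firing asynchronous and irregular. To isolate it, we give the final excitation/inhibition balance to a random network that has never learned.

Permuting the learned weights cannot do this job. Inhibition that was fitted to strongly driven neurons lands elsewhere, which can destabilize activity. The resulting errors then exaggerate the value of learned structure.

Begin by expressing the initial and final balance as

g = (G_I × τ_I × |V_rest − V_I|) / (G_E × τ_E × |V_rest − V_E|).

Each product combines mean peak conductance (weights included), decay time, and the distance from rest to the reversal potential, with inhibition in the numerator. For current synapses, take the ratio of mean charges per spike.

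Next, generate weights from the starting distribution and scale the inhibitory ones by g_trained/g_initial. The choice of distribution is crucial, because sampling learned values recreates the permutation problem. Present the same syllables with plasticity disabled.

Confirm that this control resembles the trained model in rates, interval variability, correlations, and variance captured by the leading principal components. Asynchronous irregular firing roughly means rates under 20 Hz, coefficients of variation of 0.8–1.5, and mean correlations under 0.05. Should the regimes disagree, adjust g using these measures. Examine a copy permuted within connection types in the same way.

Finally, train a separate classifier on each of the four frozen networks and score unseen trials. The fraction of the gain unexplained by balance is F = (trained − matched) / (trained − initial), reported with intervals across seeds. A value near zero means the regime suffices, while a clearly positive value under comparable dynamics favors learned structure.

Near-complete recovery has only narrow support. Recognizing syllable order may depend more on connectivity and needs its own comparison.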